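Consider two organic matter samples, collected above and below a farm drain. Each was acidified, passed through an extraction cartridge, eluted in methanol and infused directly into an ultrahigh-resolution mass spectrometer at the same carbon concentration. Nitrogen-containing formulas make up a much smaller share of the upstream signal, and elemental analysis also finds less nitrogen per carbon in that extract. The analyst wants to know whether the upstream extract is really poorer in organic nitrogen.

Low nitrogen signal needs special care when ketones have been labeled with ammonium acetate and cyanoborohydride, because either too little or too much reagent can produce it. These extracts went straight from cartridge to instrument without labeling, so there is no dose to optimize and the ordinary reading applies. Remove blank peaks, divide the summed intensity of nitrogen-containing formulas by the total assigned intensity, and compare replicates. Since elemental analysis agrees, conclude that the upstream extract is poorer in organic nitrogen. Report the spectral shares as relative signals, because compounds ionize unequally.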